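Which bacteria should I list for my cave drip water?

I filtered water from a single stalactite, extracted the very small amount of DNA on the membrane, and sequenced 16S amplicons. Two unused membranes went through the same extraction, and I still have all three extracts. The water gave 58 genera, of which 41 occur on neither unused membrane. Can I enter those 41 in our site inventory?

Best answer: Not yet. Rare reagent contaminants average a copy or less per PCR, so they can hit your sample and miss your blanks by chance.

Split the blank extracts before PCR and check that the replicates share a dominant contaminant. If so, find its read share in the water sample. Accept genera above that share, and omit those below about a fifth of it. Call those between likely only if every blank lacks them.

Without a consistent dominant contaminant, amplify your scant DNA in replicate and list only recurring genera that the controls cannot explain.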